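Directly labeled cytokeratin antibodies light up tumor cells in blood when the protein is plentiful, yet miss most cells that carry little. I note that validating the stain on a bright line hides the undercount completely.

The antibody MEM154 likewise recognizes one receptor variant on donor natural killer cells, but may stain engineered lines with that variant only weakly, probably because they display less receptor. Both tests earn their reputations on easy material.

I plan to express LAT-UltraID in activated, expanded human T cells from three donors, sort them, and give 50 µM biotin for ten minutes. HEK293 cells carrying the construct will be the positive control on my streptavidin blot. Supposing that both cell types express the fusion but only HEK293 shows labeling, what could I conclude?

Once again the easy material would be vouching for a test that weaker material may fail. HEK293 is my bright line, and the T cells my dim one. I could conclude that the construct works, but calling it inactive in T cells might discard a good bait.

The antibody cases concern detection, whereas I need to deposit more label. The standard pulse can yield nothing detectable in expanded primary T cells, possibly because their own enzymes compete for biotin. I'll keep their normal medium and start at 500 µM for 16 hours, within a pilot comparing 50 and 500 µM at 2 and 16 hours. I'll look for signal above the no-added-biotin lane and a pattern distinct from GFP-UltraID.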